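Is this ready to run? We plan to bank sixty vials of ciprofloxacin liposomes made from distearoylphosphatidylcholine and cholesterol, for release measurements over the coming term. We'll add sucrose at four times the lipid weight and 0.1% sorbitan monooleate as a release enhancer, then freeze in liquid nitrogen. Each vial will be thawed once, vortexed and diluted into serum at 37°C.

Repeated freeze-thaw damage is the obvious worry, but single-use vials dispose of that. What stops me approving it is that you're committing the entire supply to an untried combination of additive and freezing. A protectant that preserves a carrier alone may not preserve it once something else is mixed in, and there's no known rule for which additions fail. Your enhancer could leave you with sixty vials of clumped lipid.

For your lipid that is a suspicion, drawn from the closely related hydrogenated soy phosphatidylcholine formulation. There, sorbitan monooleate and polysorbate 80 both cause agglomeration despite sucrose, while polysorbate 20 and Brij 30 don't. Even the successful pair mainly give an initial burst, and the retained drug, crystallised by freezing, escapes at about half its unfrozen rate.

Freeze a few 1 mL aliquots first, comparing your surfactant with 0.1% polysorbate 20 and with none, and keep unfrozen counterparts. Inspect them on thawing and thirty minutes later, rejecting any with deposits or increasing turbidity. Then measure free drug at zero and thirty minutes in serum. Bank the batch only if both the burst and the subsequent rate suit your purpose.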